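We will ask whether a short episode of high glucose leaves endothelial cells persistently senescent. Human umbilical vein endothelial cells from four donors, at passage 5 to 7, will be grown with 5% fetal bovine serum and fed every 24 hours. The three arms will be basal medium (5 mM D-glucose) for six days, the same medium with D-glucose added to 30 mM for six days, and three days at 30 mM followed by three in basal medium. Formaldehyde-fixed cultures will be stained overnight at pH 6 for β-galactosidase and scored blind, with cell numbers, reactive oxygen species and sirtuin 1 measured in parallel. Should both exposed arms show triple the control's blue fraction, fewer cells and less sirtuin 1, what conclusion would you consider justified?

My first thought is that the added glucose also raises osmolality, and no arm matches that. The increase is 25 mOsm on roughly 290, or about 9%. Cells correct a volume change that small quickly, and glucose enters endothelial cells, which reduces its effective osmotic pull. To explain the result, this mild stress would have to triple the blue fraction and leave it raised three days after removal. Lasting osmotic arrest generally takes considerably stronger hypertonicity, so I think glucose metabolism is much the likelier cause. A mannitol arm would confirm the attribution, but I wouldn't expect it to change it.

I also wonder about the stain, since crowded cultures can turn blue without being senescent. Here the controls would be the most crowded, so that would shrink the difference. Passage-related senescence is shared between arms within each donor.

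Then I ask whether three days of recovery is enough. Daily feeding removes the excess glucose promptly, and if the effect were readily reversible, I would expect recovering cells to divide and dilute the blue fraction. Finding it as high as under continuous exposure, with sirtuin 1 still low, argues against that, although it cannot establish permanence.

I would conclude that three days at 30 mM glucose induces a senescent phenotype in these cells that persists for at least three days after return to normal glucose, at a level comparable to six days of exposure. Lower sirtuin 1 accompanies that state, but this design doesn't show that it causes it.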